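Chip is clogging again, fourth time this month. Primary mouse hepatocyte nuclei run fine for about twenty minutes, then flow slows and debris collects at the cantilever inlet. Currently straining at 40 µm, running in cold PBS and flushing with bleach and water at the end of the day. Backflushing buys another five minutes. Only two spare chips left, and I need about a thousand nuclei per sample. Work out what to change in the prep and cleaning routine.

The likeliest culprit is DNA from ruptured nuclei trapping liver debris. Plain PBS protects nuclei poorly, and a 40 µm strainer passes aggregates larger than many cantilever channels.

1. Stain some leftover sample with DAPI. Strands indicate rupture, unstained particles indicate carryover, and intact clusters indicate aggregation.
2. To limit rupture, dounce minimally, use wide-bore tips and add 3 mM MgCl2 and 0.5% BSA to freshly filtered running buffer. Recheck calibration, since buffer density affects buoyant mass.
3. To remove debris, spin through roughly 30% iodixanol, starting at 3,000 g for 20 minutes at 4 °C. Wash twice at 500 g, since residual iodixanol skews readings.
4. Strain at 20 µm just before loading, checking that you retain the large polyploid nuclei.
5. Load fresh aliquots from ice and flush every ten minutes, before flow slows. At one nucleus per second, two rounds will give you a thousand.
6. Between samples, flush with buffer, then 100 µg/mL DNase I with magnesium and calcium for ten minutes. Rinse thoroughly, as carryover damages nuclei.
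7. At day's end, follow DNase with 1% Tergazyme if your fluidics tolerate it, then water, 10% bleach and plenty of water.

Try this cleaning on the clogged chip before opening a spare. If clogging persists, flow-sort the nuclei first and check that the channel comfortably clears your largest ones.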